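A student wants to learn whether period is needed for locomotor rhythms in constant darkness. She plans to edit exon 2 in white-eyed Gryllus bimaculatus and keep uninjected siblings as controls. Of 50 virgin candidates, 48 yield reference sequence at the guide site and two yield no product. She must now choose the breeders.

PCR requires both primer sites, and this strain can carry a knockout-mimicking period deletion that removes exon 2. Two intact copies therefore give normal sequence, one gives identical sequence, and zero gives nothing.

Suppose both blanks recur while an unlinked control amplifies. With deletion frequency q, autosomal inheritance and random mating, q² ≈ 2/50, so q ≈ 0.2. Carriers then make up 2q(1−q), roughly a third of the colony, and all pass sequencing.

What distinguishes them is dosage. She should validate a quantitative assay, divide exon 2 copies by single-copy autosomal reference copies, and require about 1, rather than 0.5, in every breeder.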